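Testing CD8 T cell priming against established tumors

In mice with transplanted melanoma in the lung, small, established nodules can activate naive CD8 T cells in draining nodes yet yield few IFNγ producers there, even when the tumor is stable and the nodes are tumor-free. T cells transferred one day after tumor injection can make IFNγ. Comparing only day 1 with a late transfer confounds nodal invasion with tumor age, and can wrongly implicate invasion.

The cause is unsettled. Dying injected cells may stimulate antigen-presenting cells, making the early response artificial. Alternatively, established tumors may release suppressive factors that drain to the node.

The pattern occurs with OT-I cells responding to ovalbumin-expressing B16 and its noninvasive variant D5.1G4. Results differ between labs, even for B16 lung nodules, and another antigen or site may change the outcome, so check your own model.

Transfer dye-labeled cells into unchallenged, day 1 and day 7 mice. Five days later, measure division, IFNγ and nodal tumor. Division with little IFNγ in the day 7 group's tumor-free nodes indicates the defect. Without division, investigate antigen supply. If day 1 also fails, validate the assay with immunized mice.

To separate tumor age from invasion, inject 4 × 10^5 tumor cells intravenously and transfer 2 × 10^6 T cells 1, 7 or 14 days later, always measuring IFNγ five days after transfer. The day 7 group takes more mice but can reveal a defect that precedes established nodal disease. Run a noninvasive line alongside, because an aggressive line can invade between days 7 and 14, during the assay. Such a line may differ in more than invasion.

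Recognition does not guarantee function, so measure them separately. A workable recipe is to stain for CD69 at 24 hours and, in parallel mice, for IFNγ at five days, after five hours with secretion inhibitors and dendritic cells pulsed with 1 μg/mL cognate peptide. Check IL-4, IL-5, IL-9, IL-10 and IL-17 for alternative differentiation.

One workable way to screen nodes is Trp2 quantitative PCR relative to Gapdh. Set a background threshold, and calibrate by spiking 1, 10, 100 and 1,000 tumor cells into about 10^6 node cells. Expect reliable detection of about ten cells, so a negative result cannot exclude fewer. Confirm by three-day culture or fluorescent tumor labeling.

CD69 alone is suitable when you only need to know whether T cells met antigen. A day 1 transfer is right as a positive control, or for studying freshly injected cells. If day 7 transfers make IFNγ equally well, the defect does not apply at that stage in your model. If they divide but make little, base your conclusions about priming on established tumors.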